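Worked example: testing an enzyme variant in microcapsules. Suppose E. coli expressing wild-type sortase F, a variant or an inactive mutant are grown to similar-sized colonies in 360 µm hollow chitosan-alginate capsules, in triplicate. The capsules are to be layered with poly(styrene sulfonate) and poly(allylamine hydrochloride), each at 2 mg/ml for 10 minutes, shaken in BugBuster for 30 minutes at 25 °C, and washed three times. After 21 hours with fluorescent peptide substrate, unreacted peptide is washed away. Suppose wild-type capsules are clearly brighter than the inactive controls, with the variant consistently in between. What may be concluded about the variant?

The assay relies on cells releasing their enzyme, peptide entering the capsule, and reacted label staying inside while free label washes out. The inactive mutant accounts for peptide that merely sticks to the charged wall or debris, so the extra wild-type fluorescence shows that enzyme-dependent retention works in this material.

One concern is that BugBuster is designed for freely suspended cells, whereas these are colonies behind a tightened wall. Poor detergent entry could leave enzyme unavailable. However, detergent monomers are smaller than the peptide that evidently gets through, and small molecules diffuse across a 180 µm radius in roughly a minute in water. Even substantial slowing leaves time within 30 minutes. To create the ranking, lysis would also have to be consistently worse for the variant, despite the same host, coating and similar colony sizes. That is unlikely, and incomplete lysis shared by all three would mainly reduce the overall signal.

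A second concern is treating brightness as a rate per enzyme molecule. Similar colony sizes make biomass comparable, but a mutation can alter soluble expression or stability over 21 hours. Wild-type capsules may also approach a plateau, compressing the difference. These effects could readily change the numerical ratio and its explanation, but they would not make an inactive protein consistently outshine the inactive control.

The variant is therefore active, but gives less product than wild type under these assay conditions, and the capsules can distinguish that intermediate performance. The result supports ranking it between wild type and the inactive mutant. Assigning the deficit to slower catalysis, weaker substrate binding or less functional enzyme, or quoting a fold change in specific activity, would require initial rates with known amounts of enzyme.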